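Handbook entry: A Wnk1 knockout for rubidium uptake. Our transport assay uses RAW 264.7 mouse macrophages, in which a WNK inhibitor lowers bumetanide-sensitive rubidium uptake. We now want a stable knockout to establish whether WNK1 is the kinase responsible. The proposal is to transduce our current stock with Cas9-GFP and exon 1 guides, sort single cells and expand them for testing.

1. Check the parent's inflammasome status. Wnk1 nulls appear to be lost during cloning when immortalized macrophages have working NLRP3, ASC and caspase-1, probably because increased ion loss triggers pyroptosis. RAW 264.7 cells do not express ASC, so that route is already closed. Proceed with the current stock as proposed.
2. Transduce with the Wnk1 guides, and treat a parallel culture with a non-targeting guide. This provides controls that have been through the same handling.
3. Sort single GFP-positive cells and grow about 30–40 clones. Ordinary editing leaves many cells with an intact or in-frame allele, and you want several independent nulls.
4. Sequence the target site and immunoblot each candidate, since an indel does not guarantee loss of protein. Use a gradient gel and an overnight cold transfer because WNK1 is large.
5. Measure uptake with and without bumetanide in several null and control clones. Agreement among independent nulls makes it unlikely that a difference is a quirk of one clone.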